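**Handout: interpreting a negative screen**

Proliferation screens are used to find immune receptors that let T cells attack a tumour. Researchers mix the two cell types and keep the receptors whose T cells multiply. Some rejected receptors nevertheless enable killing, possibly because division needs extra stimulation that tumour cells supply poorly.

The general difficulty is that a test can demand more of a candidate than the property being sought.

**Exercise**

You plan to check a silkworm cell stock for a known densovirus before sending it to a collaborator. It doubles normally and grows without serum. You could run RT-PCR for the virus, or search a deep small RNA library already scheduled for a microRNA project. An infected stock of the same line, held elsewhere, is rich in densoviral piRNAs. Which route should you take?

**Solution**

The library route relies on a cellular reaction to the thing sought, so true cases that provoke no reaction will look negative. Infection is the counterpart of killing ability, and small RNA production is the counterpart of division, although the biology differs. You might ship infected cells labelled clean.

The other stock's piRNAs offer little reassurance. Among densovirus-infected stocks of a single mosquito line, one can have plenty of viral small RNAs and another essentially none. Silkworm cells may behave similarly, which a direct test beside the library would reveal for your stock.

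Choose RT-PCR. Make random-primed cDNA from total RNA, and amplify two viral regions and a host gene. Compare untreated, DNase-treated and RNase-treated aliquots, since viral DNA can carry over. Write "virus not detected" on the shipping form only if both viral reactions are negative and the controls work.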